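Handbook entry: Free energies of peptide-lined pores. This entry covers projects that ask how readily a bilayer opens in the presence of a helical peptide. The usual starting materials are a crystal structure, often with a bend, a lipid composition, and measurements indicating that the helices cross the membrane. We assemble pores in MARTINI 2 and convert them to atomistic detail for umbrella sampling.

Assign one continuous helix in the coarse-grained topology, even where the crystal is bent.

1. Override any turn assignment. A single hinge residue lets a peptide double back inside the pore, which can raise the calculated cost by tens of kJ/mol. Retain a hinge only with evidence of sharp bending within pores.
2. Hold the initial defect for 5 µs, because peptides line it slowly, especially in thick or cholesterol-rich bilayers.
3. Finish opening it in 500 ns stages, then give each window another 500 ns, because large rearrangements must happen before conversion.
4. Tally spanning and U-shaped peptides at both resolutions. U shapes can persist for microseconds, so a steady profile cannot exclude them.
5. Sample each atomistic window for about 50 ns, dropping the first 10 ns. Leave the peptides unrestrained so that natural kinks can return.
6. Prepare three replicas to gauge scatter and a peptide-free bilayer as a baseline.
7. Test a hinged build when resources allow, and report it separately. This default rests on one peptide, and experience elsewhere is mixed, so verify it for your system.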